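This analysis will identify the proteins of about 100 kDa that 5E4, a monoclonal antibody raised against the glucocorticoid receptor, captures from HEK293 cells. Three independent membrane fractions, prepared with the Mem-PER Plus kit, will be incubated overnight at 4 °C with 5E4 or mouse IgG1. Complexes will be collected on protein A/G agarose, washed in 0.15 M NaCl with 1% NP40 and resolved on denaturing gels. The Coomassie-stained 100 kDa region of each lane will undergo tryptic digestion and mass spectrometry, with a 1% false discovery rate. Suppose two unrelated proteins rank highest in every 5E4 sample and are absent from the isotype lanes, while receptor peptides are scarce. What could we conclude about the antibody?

The first thing I would weigh is whether membrane preparation could have produced this ranking. As rough figures, ten million cells with 10,000 to 100,000 receptors each contain 0.2 to 2 pmol of receptor, and perhaps a tenth or less would follow the membranes. A protein at a million copies per cell supplies about 17 pmol before fractionation. A few micrograms of antibody provide roughly 30 to 50 pmol of binding sites, so the antibody is unlikely to run out, and overnight incubation gives an abundant, weaker binder ample time to load. Fractionation could therefore explain the scarce receptor peptides and alter the ranking. It cannot by itself explain why the same two proteins come down with 5E4 every time and never with IgG1. Mild detergent might expose a hidden epitope, but binding to it would still be off-target recognition.

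The other possibility is that these proteins ride down on the receptor, since your washes are gentle enough to preserve complexes. However, the receptor runs in the same gel region, and proteins of similar size should give broadly comparable peptide yields. Ordinary partners would be recovered at about the receptor's level or below it. To dominate while the receptor is scarce, both would need to be carried in many copies per receptor, which is unlikely. Neither bead background nor a 1% false discovery rate explains reproducible top hits confined to 5E4.

I would conclude that 5E4 most likely cross-reacts and, in these fractions, captures mainly proteins other than the glucocorticoid receptor at 100 kDa. Its band cannot be taken as evidence of membrane receptor. This does not show that it fails to bind the receptor, or that both hits bind directly, since one could carry the other. Repeating the pull-down in receptor-knockout cells and testing each candidate by knockdown or as purified protein would confirm the assignment, while whole-cell lysate would show how far the ranking generalizes.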